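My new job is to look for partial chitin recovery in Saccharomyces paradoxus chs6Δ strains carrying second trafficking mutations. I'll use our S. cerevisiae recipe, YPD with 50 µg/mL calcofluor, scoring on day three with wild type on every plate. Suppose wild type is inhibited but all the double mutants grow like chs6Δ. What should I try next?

Most people would blame spoiled dye, but inhibition of wild type would show that it's active. I'm more concerned about importing a test strength from another target, since responders that need a bigger push can sit at background. Mouse Purkinje neurons can stay unlabelled at a dose of switch-on vector suited to hippocampal neurons, probably because their threshold is higher.

My mutants could likewise have regained some chitin, too little for this plate, and I'd abandon real suppressors. In this species that's only a suspicion.

I won't begin by doubling the dye. In S. cerevisiae, 100 µg/mL on YPD can inhibit trafficking mutants without added chitin, whereas synthetic complete medium at 50 µg/mL can uncover partial restoration, probably through greater chitin production. I'll try that medium, adding potassium phosphate, pH 7.0, to 70 mM before the dye so it stays soluble. I'll pour dye-free plates too, and measure chitin in the parent and several mutants, including resistant ones. If the method transfers, dye-dependent inhibition should track increased chitin.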